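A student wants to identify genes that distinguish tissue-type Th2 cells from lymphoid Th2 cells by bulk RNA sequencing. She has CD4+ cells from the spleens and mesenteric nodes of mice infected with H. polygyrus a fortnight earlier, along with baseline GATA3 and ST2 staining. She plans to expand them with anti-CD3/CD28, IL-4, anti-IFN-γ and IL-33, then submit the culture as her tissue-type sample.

**1. What would a gene list produced straight from this plan get wrong?**

It would largely describe restimulated, ST2-negative cells. In Th2 cells already primed by infection, anti-CD3/CD28 suppresses the tissue-like state through an unknown mechanism. Even with IL-33 supplied, ST2+ cells end up rarer and fewer than without the antibodies.

**2. How should she grow the cells?**

She should drop anti-CD3/CD28, along with the unneeded IL-4 and anti-IFN-γ. Total CD4+ cells go into uncoated wells at 0.5 million/mL in complete RPMI containing 100 U/mL human IL-2 and 25 ng/mL mouse IL-33 for five days. TSLP boosts recovery only in combination with IL-25, at 25 ng/mL apiece, but the simpler culture is better characterized.

**3. What must she do before trusting the comparison?**

She should verify GATA3+ST2+FOXP3− cells, increased CCR8 and secreted amphiregulin against IL-2-only and anti-CD3/CD28 controls. Because only around half of the Th2 cells become ST2+, she must sort before extracting RNA. She should then confirm key genes in cells taken from tissue, which the cultured cells resemble only in part.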